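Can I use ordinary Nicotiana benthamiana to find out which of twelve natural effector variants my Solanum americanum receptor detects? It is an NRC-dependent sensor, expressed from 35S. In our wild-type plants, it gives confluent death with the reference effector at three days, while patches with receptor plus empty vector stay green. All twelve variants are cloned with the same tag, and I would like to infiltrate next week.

Go ahead in wild type, co-infiltrating the receptor with each variant under the conditions you already use.

The host becomes a problem when a transferred sensor activates N. benthamiana's NRC helpers with no effector present. Every variant then looks recognized, sometimes even with a weaker promoter. That calls for nrc2/3/4 knockout plants and a donor-species NRC that stays quiet with the sensor. Your green empty-vector patches show that this is not happening, and death with the reference effector shows that the resident helpers support your receptor. Replacing them would add cloning without improving the answer.

Keep receptor plus empty vector and receptor plus reference effector on every leaf. Also express each variant without the receptor, in case it kills tissue by itself. Hold total Agrobacterium density constant, rotate patch positions across several plants, and score at three days. Blot for the tag before calling any variant unrecognized, since a protein that fails to accumulate also leaves a green patch. You can then read receptor-dependent death as recognition, although a claim of resistance would need infection tests.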